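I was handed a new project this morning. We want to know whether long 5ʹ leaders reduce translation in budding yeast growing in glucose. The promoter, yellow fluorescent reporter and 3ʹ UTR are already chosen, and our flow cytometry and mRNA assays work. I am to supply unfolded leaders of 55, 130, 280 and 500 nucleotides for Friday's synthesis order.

My first thought is to minimize folding in the longest and chop it down. But avoiding pairs skews composition and can enrich cytosine-rich motifs that repress initiation. Longer leaders would carry more of them, and I would mistake their effect for a cost of length. Chopping at the cap could also change recruitment. My first two steps therefore matter most.

1. I will ban known repressive motifs and upstream start codons from the outset, including in fixed ends and junctions. If I lack a motif list, I can forbid adjacent cytosines. That removes the implicated motifs, although it is untested as a design rule.

2. I will freeze roughly the first 45 nucleotides, which the initiation complex covers, and the start codon context. Only the middle will grow.

3. I will repeatedly mutate the longest leader, selecting for less pairing and more diverse short subsequences until it is almost wholly unpaired. Pairing probabilities must come from a partition function over the entire mRNA. Each shorter version gets rechecked.

4. I will tabulate composition and motif counts by length. Expected counts are about length times the product of the motif's base frequencies, so even composition is no protection. Adenine-rich tracts go in the table too, since their mild enhancement could hide a cost.

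5. I will design another 280-nucleotide leader independently, aiming for identity to the first near that of shuffled copies, which may exceed 50%. Matching expression would argue against quirks, though not against biases in my rules.

6. I will give one control a stable 20-base-pair stem far from the cap. If initiation requires scanning, output should fall about tenfold or more.

7. I will confirm transcript starts and plot protein per mRNA.

I expect about a twofold decline, though that guide comes from a single reporter. A much steeper fall, plateau or rebound means searching the added segments for motifs and redesigning them at constant length. A shallow curve would suggest that scanning is not limiting, without telling me whether it is diffusive or motor driven.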